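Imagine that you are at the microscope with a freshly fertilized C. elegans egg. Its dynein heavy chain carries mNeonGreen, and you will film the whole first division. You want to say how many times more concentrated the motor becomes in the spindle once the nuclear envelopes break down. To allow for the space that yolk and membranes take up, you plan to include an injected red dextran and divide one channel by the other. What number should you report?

Report one that leaves the red channel out. In early C. elegans embryos, dextran accumulates in the spindle region after breakdown. Your denominator rises along with your numerator, and since dynein is enriched less than twofold, you have little signal to spare.

Here is what to do. First, subtract background and correct for photobleaching. Second, go back to before the egg and sperm nuclei grow, and take the mean green intensity in three circles within the embryo, each 13.6 µm across. Third, follow mean spindle intensity over time, blocking out bright spindle poles with circles 4.09 µm across. Fourth, divide those values by your early mean. Fifth, film embryos with free mNeonGreen, find their highest spindle-to-cytoplasm ratio 2–3.5 minutes after breakdown, and set it beside dynein's ratio at peak intensity.

Perhaps your design demands an injected reference. Then start with labelled polyethylene glycol, or PEG, and make it earn its place. Dilute it in 1× phosphate-buffered saline and inject the gonads of worms expressing a free fluorescent protein of another colour. Wait at least three hours at 22 °C and film a few embryos. Compare the two spindle-to-cytoplasm ratios about two to four minutes after breakdown, letting the protein's level off, because it starts out concentrated in the nucleus. Keep a tracer that matches it near one. Discard one that is clearly higher or lower. If both remain equally above one, look into accessible volume or optics before interpreting anything.

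There's a question at the back. "Why does dextran go there, and would the answer change what we do?"

The cause is unsettled. It could be the polymer's chemistry, or it could be the dye. Your procedure is the same either way, because the early baseline uses no tracer and the test examines polymer and dye together. So report dynein against its early intensity, with the free protein control alongside.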